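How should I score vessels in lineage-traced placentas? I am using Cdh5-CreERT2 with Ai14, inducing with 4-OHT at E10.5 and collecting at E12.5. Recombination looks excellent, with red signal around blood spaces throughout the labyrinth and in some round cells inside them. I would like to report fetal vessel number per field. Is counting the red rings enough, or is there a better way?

Counting rings will include maternal sinusoids. Under those conditions, tdTomato marks sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I, along with most fetal endothelium and roughly 70% of blood progenitors. MCT4-positive syncytiotrophoblast II remains negative.

Count vessels by CD34 or Endomucin instead. On a neighboring section, view the reporter with both MCT1 and MCT4 by confocal, as MCT4 on its own makes trophoblast look clean. Red on the maternal side of MCT4 should be trophoblast. The supporting data are modest, so let that stain confirm how your line behaves.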